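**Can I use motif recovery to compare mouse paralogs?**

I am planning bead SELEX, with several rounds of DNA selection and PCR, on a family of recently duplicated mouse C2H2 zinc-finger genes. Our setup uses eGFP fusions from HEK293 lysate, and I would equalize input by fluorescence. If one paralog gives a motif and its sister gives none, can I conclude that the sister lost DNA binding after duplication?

Your evidence for loss would be a blank from HEK293 lysate. Human C2H2 arrays from that source give no motif in over four fifths of bead SELEX attempts, whereas wheat germ extract succeeds about half the time. Equal fluorescence offers little protection, as failed preparations often glow normally. Those rates should not be assumed for mouse, but anything similar would create false evolutionary losses.

Check your setup with a dozen or so C2H2 proteins whose motifs are known, preferably mouse ones. Make the same eGFP fusions in lysate and wheat germ. Select them in duplicate on a single plate with the same beads and washes, and include eGFP alone. Count the expected motifs from each source.

If both fail, look at capture, washing and the library. If wheat germ is clearly ahead, move your paralogs into it, and otherwise stay with lysate. Even a tie would not validate your negatives, because a small panel can miss a gap. Compare the paralogs that give reproducible motifs, and report the others as unresolved.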